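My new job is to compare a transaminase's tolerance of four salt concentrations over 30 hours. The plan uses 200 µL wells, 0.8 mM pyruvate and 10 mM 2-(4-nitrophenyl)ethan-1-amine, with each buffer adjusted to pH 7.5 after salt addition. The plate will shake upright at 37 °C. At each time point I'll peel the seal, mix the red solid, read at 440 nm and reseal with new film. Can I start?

Salt can shift a buffer's pH, but these buffers are adjusted afterwards, so that is covered.

What gives me pause is that I'm taking the absorbance of something that needs stirring up. A suspension dims a beam partly by scattering, so equal amounts can read differently depending on clump size and position. Repeated handling can also carry material away, and those losses add up.

Here the red precipitate is my only record of turnover. I can't say which way the cloudiness will push the numbers, although anything thrown out on a seal pushes later ones down. I could end up blaming salt for a difference in handling.

So the plan needs changing. This precipitate is known to deposit on adhesive as a transparent layer that can be quantified. I'll seal quadruplicate wells tightly with optically clear PCR film, record a baseline, and shake film side down at 600 rpm. For each reading I'll turn the plate upright, average nine positions through the film, and invert it again. I'll check that fully reacted 0.1–1.0 mM pyruvate standards are linear at each salt level, and the original film will stay on for all 30 hours.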